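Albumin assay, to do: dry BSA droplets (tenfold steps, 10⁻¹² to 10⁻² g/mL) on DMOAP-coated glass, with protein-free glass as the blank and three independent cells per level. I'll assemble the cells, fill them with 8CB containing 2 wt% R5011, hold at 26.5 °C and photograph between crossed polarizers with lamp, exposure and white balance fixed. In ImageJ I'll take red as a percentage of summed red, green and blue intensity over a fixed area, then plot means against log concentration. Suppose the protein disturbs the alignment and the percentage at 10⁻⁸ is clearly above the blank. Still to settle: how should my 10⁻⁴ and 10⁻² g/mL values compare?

Let's follow the signal from the glass to the number. Protein masks the DMOAP, the liquid crystal reorients, the transmitted colour changes, and we reduce that colour to a red percentage. For 10⁻² to read above 10⁻⁴ g/mL, every one of those steps needs some range left.

We can start with the surface. Assuming a 3 µL droplet dries over roughly 0.1 cm², 10⁻⁴ g/mL leaves about 3 µg/cm², and 10⁻² leaves about 300 µg/cm². An albumin monolayer is roughly 0.2 µg/cm², and nothing is rinsed away, so we have enough for around fifteen layers in one case and over a thousand in the other. Drying will carry much of this to the rim, but the centre would need to lose over 90% of its share to fall below a monolayer at 10⁻⁴. Further protein can still change roughness and texture, but there is probably little DMOAP left to hide.

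Then we have the readout. Red percentage is a bounded measure of colour balance. It rises while disturbed, redder regions replace the background, but once they fill the field, more defects or greater brightness need not raise it. Interference colours also cycle with retardation, so further reorientation can add green or blue and lower the percentage. Fixing the camera settings does not prevent either effect. With a clear response already at 10⁻⁸, we would be asking this ratio to keep climbing for another six decades.

So we should expect 10⁻⁴ and 10⁻² to give similar values on a plateau, probably both above the blank, with no dependable ordering. The higher concentration could even read somewhat lower, and the photographs may look different despite similar percentages. We should fit only the rising part of the curve and measure concentrated samples at two or more dilutions that bring them into that range.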